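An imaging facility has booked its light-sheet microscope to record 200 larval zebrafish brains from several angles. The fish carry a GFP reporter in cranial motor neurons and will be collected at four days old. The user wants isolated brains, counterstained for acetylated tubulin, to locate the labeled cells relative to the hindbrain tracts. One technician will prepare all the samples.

Fix the larvae in 2% trichloroacetic acid (TCA), digest briefly with collagenase and swirl the brains free together.

**1. Why not use paraformaldehyde as usual?**

Dissecting 200 fixed larvae would occupy the technician for some seventeen hours, whichever microscope follows. TCA does not cross-link proteins, which is probably why collagenase can then loosen the body around the brain. The choice therefore precedes fixation.

**2. What happens at the bench?**

Anesthetized larvae spend the night at 4°C in the TCA, diluted in PBST (PBS plus 1% Triton X-100). They are washed and rocked in 1 mg/mL collagenase in PBS for 10–20 minutes. PBST washes end digestion when breakup starts, or by 20 minutes. Gentle swirling in a dish releases brains for staining.

**3. What should be checked before imaging?**

Preservation has only been described qualitatively, so a small batch should confirm continuous tracts and an undamaged hindbrain. GFP must be detected by antibody. It and acetylated tubulin label well, whereas some antigens fare badly and bright-field landmarks become hard to see.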